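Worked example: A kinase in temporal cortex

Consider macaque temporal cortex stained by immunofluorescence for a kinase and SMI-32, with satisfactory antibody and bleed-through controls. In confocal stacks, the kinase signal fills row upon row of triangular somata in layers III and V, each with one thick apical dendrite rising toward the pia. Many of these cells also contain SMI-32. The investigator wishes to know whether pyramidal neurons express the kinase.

Overlap with SMI-32 is usually read as pyramidal expression, although the antibody also labels some large multipolar neurons that are probably interneurons. That flaw matters when the claim rests on a few double-labeled cells of unknown shape while obvious pyramids are negative. Such cells need tracing and an independent marker such as neurogranin.

Here, the kinase fills a broad population with pyramidal somata and pia-directed apical dendrites. Occasional multipolar cells cannot produce that pattern. Score the overlap in single optical planes as usual, and report that pyramidal neurons express the kinase.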